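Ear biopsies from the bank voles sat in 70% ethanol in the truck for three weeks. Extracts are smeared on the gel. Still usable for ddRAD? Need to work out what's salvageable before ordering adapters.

Probably some of them are, and what matters is where each smear sits. ddRAD needs both cut sites on an intact fragment, so it tolerates moderate degradation but loses loci quickly once most of the DNA is short. Three warm weeks in 70% ethanol makes real degradation the likeliest explanation, although RNA and overloading also cause smears.

Quantify by Qubit, treat an aliquot with RNase A, and run 50 to 100 ng on a 0.8 to 1% gel beside a ladder reaching 10 kb and a known good extract. As a rough guide, keep anything with a band or most of its DNA above 5 to 10 kb, treat 1 to 5 kb as borderline, and drop samples mostly below 1 kb. A TapeStation helps with close calls. Aim to have 200 to 500 ng per vole, though 100 ng often works.

For borderline extracts with DNA to spare, a 0.4 to 0.5x SPRI bead cleanup removes the shortest fragments. Requantify afterwards. Move any remaining tissue into fresh 95 to 100% ethanol at minus 20 °C today, and gently re-extract a few pieces alongside fresh tissue. If the fresh control smears too, suspect the extraction.

Before ordering, digest six to eight extracts spanning the quality range, with a buffer-only incubation of each to reveal nuclease carryover. Then buy just enough adapters for a pilot of 12 to 16 samples, including a few duplicates, and compare locus recovery and genotype agreement. Pool samples of similar quality so the good ones don't take all the reads, but spread sites across pools and keep the size window identical. Watch for heterozygosity falling with quality, which signals allele dropout.

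If too few pass, 3RAD helps when quantity is the main limit, while SNP amplicon panels or hybridisation capture suit badly fragmented DNA. Microsatellites remain a cheap option for relatedness or basic population structure.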